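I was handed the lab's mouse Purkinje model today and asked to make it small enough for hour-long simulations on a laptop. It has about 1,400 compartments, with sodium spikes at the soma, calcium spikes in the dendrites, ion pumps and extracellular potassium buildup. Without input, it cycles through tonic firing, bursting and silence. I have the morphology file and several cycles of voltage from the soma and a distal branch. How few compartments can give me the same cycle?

Five may do, provided I keep the two spike generators apart. Simply collapsing this tree would shorten it, and I would expect bursts and silence with no tonic phase. These dendrites are ready to fire whenever potassium current stops holding them back, and a nearby soma probably pushes them over immediately. Piling on dendritic load would not give me the distance back.

I'll keep the soma as it is and pool the branches into three consecutive cylinders, using √(Σrᵢ²) for each radius and Σ(lᵢrᵢ)/Σrᵢ for each length. Between soma and chain goes a coupler, initially 400 µm by 3 µm in diameter, with the dendritic channels and passive properties. The coupler and first cylinder get smooth-dendrite capacitance, and the last two get the spiny value.

Next I need C, the old dendritic area over the new. It multiplies dendritic capacitance, calcium shell depth and the densities of channels, pumps and exchangers.

Most of my effort belongs in tuning the coupler, with C recomputed each time. I must look up our axial resistivity, since a higher value should call for less length. If the cell goes straight into bursts, I'll extend the coupler. If it never bursts, I could be on either side of the useful range, so I'll try both directions. All three phases have to survive.

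Then I'll match tonic duration through potassium accumulation. Multiplying its coefficient by C would cut the tonic phase short, so I'll divide by C and be prepared to go up to about a third lower.

When I overlay the voltages, I want no calcium spikes in the tonic phase and one in each burst. If our cycle is pump-driven, gradually blocking the sodium-potassium pump should give continuous bursting and then depolarization block in both versions. The recipe rests on a single hand-tuned model, so these checks matter. Anyone wanting it for a network will also need to test synaptic responses, as the coupler isn't anatomical.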